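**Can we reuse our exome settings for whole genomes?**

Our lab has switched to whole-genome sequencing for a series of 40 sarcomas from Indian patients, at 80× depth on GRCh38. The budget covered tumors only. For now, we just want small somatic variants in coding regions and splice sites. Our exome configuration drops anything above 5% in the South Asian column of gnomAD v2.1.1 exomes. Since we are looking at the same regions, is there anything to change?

**Accepted answer:** Yes, change the frequency sources. Your configuration assumes that every common coding allele has an entry in that release, and some have none. Whole-genome sequencing can also reach exons that capture kits cover poorly. Inherited variants in those gaps will survive and resemble recurrent sarcoma mutations. Tightening the threshold cannot catch an allele with no recorded frequency.

Split multiallelic records and left-align indels, then annotate with current gnomAD exomes and genomes, plus ExAC, 1000 Genomes and an Indian population panel. Drop a call when any ancestry-matched value is over 5%. Record unmatched calls as having unknown frequency, and look up the recurrent ones in another regional resource.

Moving to v4 can eliminate around a quarter more coding and splice variants in exome work, though there is little basis for assuming the same figure with your design and population. To find yours, apply both releases to one call set and divide the increase in removals by the old removal count.

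Inspect quality flags and allele numbers behind the new exclusions, as some may be artifacts. What remains will still include inherited variants, which you need matched normals to resolve.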